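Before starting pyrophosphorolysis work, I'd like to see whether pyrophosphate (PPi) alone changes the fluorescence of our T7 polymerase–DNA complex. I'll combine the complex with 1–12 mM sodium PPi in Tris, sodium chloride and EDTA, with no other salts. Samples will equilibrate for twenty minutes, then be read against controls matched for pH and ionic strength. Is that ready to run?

A long wait at high concentration raises the question of whether a reagent will stay dissolved. In a pyrophosphorolysis assay it wouldn't: above roughly 5 mM, PPi precipitates with magnesium in about 30 seconds, so the two must meet only at the start of a quick measurement.

That solid needs magnesium, though, and your samples contain none. Sodium pyrophosphate is comfortably soluble at 12 mM, and EDTA captures stray divalent metal. Your stated concentrations will still hold after the wait.

Go ahead as planned. Mix in any convenient order, allow the full twenty minutes, and compare each reading with its control.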